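A virologist would naturally assume that a buffer which keeps viral cores intact also keeps them working. Yet in permeabilized mouse leukemia virus particles, some additives preserve the core without restoring full DNA synthesis, for unknown reasons. The assay has to be judged by its DNA.

Likewise, B cells can respond to the cytokine IL-13 with prompt phosphorylation of a signalling protein and then do little else, because a truncated receptor permits the first event and hinders later ones. Both readouts show something necessary and get mistaken for something sufficient.

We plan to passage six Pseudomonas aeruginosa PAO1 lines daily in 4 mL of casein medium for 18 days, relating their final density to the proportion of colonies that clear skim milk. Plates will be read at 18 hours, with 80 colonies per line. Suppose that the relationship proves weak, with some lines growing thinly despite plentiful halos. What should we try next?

The count rests on one prerequisite of growth, and scoring more colonies cannot expose the loss of another. Like the intact core or the early signal, a halo is real but incomplete evidence. It reflects the protease LasB, while growth also needs a secreted aminopeptidase controlled by RpoS. Mutants lacking RpoS clear milk normally yet cheat on that enzyme, and can form 25% of a line, inflating its cooperator count. Unlike a poor buffer, this defect belongs to individual clones, so test colony by colony.

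1. Replicate all isolates, with wild-type, lasR and rpoS controls, onto ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate (NAG).
2. After 24 hours at 37°C, provisionally reclassify halo-formers with little or no growth as rpoS-type cheaters.
3. Retest doubtful isolates and some positives in liquid NAG medium from OD600 0.05. At 18 hours, expect about 1.3 for wild type and under 0.1 for nulls.
4. Grow representatives of each class, apparent cooperators included, on casein alone and at 1:99 with a cooperator. Confirm cheating when poor solitary growth accompanies relative fitness above 1.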